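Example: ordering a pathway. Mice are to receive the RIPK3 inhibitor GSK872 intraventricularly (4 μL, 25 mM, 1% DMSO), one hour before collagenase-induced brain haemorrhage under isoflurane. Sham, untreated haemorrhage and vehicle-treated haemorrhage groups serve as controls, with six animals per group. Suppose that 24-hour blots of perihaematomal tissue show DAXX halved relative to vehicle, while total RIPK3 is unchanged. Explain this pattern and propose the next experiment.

GSK872 blocks RIPK3's kinase activity, so unchanged total RIPK3 is expected. Could solvent injury distort the comparison? The injection contains 0.04 μL DMSO, roughly 0.1% once mixed into cerebrospinal fluid, which is unlikely to harm tissue. Vehicle animals receive the same amount, so it cannot explain the halving.

The pattern suggests that RIPK3 activity lies upstream of DAXX abundance, either directly or through the injury it promotes. Next, knock down DAXX before haemorrhage, with and without GSK872, using scrambled controls, and measure phospho-RIPK3, phospho-MLKL and cell death. If DAXX acts downstream, its loss should reduce death while leaving RIPK3 phosphorylation intact, and add little protection beyond the inhibitor alone.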